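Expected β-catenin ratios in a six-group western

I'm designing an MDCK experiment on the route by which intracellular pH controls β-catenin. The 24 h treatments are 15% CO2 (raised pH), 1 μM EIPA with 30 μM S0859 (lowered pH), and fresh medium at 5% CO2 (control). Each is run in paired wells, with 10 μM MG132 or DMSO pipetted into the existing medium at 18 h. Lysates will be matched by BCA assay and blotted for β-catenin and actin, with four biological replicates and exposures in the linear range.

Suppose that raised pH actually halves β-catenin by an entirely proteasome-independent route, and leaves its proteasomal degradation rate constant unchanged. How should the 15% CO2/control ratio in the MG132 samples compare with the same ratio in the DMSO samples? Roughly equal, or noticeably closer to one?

I first want to know whether six hours of proteasome inhibition would add the same amount of β-catenin to both groups, since that would pull the ratio toward one. With an unchanged rate constant, cells holding half as much protein send half as much to the proteasome, so blocking it initially spares half as much. If raised pH halves synthesis, both groups rise by the same factor and the ratio stays at 0.5.

If raised pH instead adds a second degradation route, that route keeps working under MG132 and limits accumulation. In a simple one-pool model where the control doubles, I get a ratio of roughly 0.4, which is slightly further from one. Convergence would need something extra, such as loss confined to a separate junctional pool while the cytosolic pool accumulates equally in both groups. That would halve the proteasomal flux in neither group, so it departs from the simple reading of the premise.

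My other concern is that 10 μM MG132 can also inhibit calpains and lysosomal cathepsins. For that to mimic rescue, one of those enzymes would have to carry the pH effect, and much of an 18-hour deficit would have to be offset within six hours. Nothing here points to that, although I would confirm any apparent rescue with epoxomicin.

I therefore expect roughly equal ratios, about 0.5 with DMSO and about 0.5 or somewhat lower with MG132. The inhibitor should raise β-catenin in both groups while leaving the proportional deficit at 15% CO2 in place.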